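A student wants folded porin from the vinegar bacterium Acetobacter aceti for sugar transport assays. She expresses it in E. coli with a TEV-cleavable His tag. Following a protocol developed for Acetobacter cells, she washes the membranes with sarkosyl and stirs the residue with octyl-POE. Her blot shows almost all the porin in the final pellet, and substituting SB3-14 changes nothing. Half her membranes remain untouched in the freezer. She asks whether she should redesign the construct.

**1. What would be wrong with reporting that the porin was expressed misfolded?**

That verdict blames the cells for something the preparation may have caused. Sarkosyl pretreatment can leave a recombinant porin insoluble in a detergent that would extract it from untreated membranes. Both her attempts share that step, so trying more detergents on the same residue may achieve nothing. Success in Acetobacter does not guarantee success in E. coli.

**2. Which experiment should precede any recloning?**

She should extract small portions of the frozen membranes with 1% SB3-14 or 5% Elugent, each with and without sarkosyl pretreatment. She then blots equivalent amounts of every supernatant and pellet, including the sarkosyl wash. Better recovery from untreated membranes in the same detergent implicates the pretreatment.

The evidence for this effect is narrow and its mechanism is unknown, so her own blot must decide. Sarkosyl remains useful wherever recovery is good. She should also test cleavage in each detergent, because SB3-14 can inactivate TEV protease.

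**3. If direct Elugent extraction works, how does she purify the porin and assess its fold?**

She homogenises total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors, and rotates them overnight at 4 °C. After an hour at 100,000 × g, she dilutes the supernatant fourfold and recirculates it over nickel resin overnight at 4 °C.

She washes with buffer containing 0.25% Elugent and 30 mM imidazole, then elutes at 250 mM imidazole. She cleaves with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole, and collects the flow-through from a second nickel pass. Gel filtration exchanges the porin into a defined detergent, such as 0.45% (w/v) C8E4.

These columns remove the inner membrane proteins. She can now judge folding from the oligomeric state on gel filtration and the gel mobility of unheated versus boiled samples.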